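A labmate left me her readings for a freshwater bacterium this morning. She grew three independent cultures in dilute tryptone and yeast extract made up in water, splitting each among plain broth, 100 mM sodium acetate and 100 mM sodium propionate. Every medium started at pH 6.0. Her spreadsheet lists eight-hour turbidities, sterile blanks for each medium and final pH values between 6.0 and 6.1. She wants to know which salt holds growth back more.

Is there anything in these tubes that would make a direct comparison misleading? With this much organic acid near pH 6, I would worry if she had used a strong buffer. Something like 100 mM phosphate can leave a control looking healthy while greatly altering the response to an acid. In that case, I would want each acid repeated with no added buffer and with several strengths of it.

Her broth, however, is just tryptone, yeast extract and water. There is no added buffer to interact with the acids. The pH also moved by no more than 0.1 unit, so she had no need for one. I can analyze the experiment as it stands.

First, I will check the labels and make sure the readings fall within the photometer's linear range.

Second, I will subtract each medium's own sterile blank, so that differences in background do not count as cells.

Third, I will divide each corrected acetate and propionate reading by the plain-broth reading from the same starting culture. One minus that ratio, multiplied by 100, gives the percentage reduction in turbidity.

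Fourth, I will plot all three cultures individually. With so few replicates, I want to see whether one of them drives the average.

Fifth, I will run an analysis of variance on corrected turbidity, with treatment as the factor and starting culture as a block. After looking at the residuals, I will estimate the difference between acetate and propionate with a confidence interval. If that interval spans zero, I will say the data do not settle the order.

Finally, I will send her the estimates along with the recipe and pH values. The answer will apply to these two salts, at this dose, after eight hours in her broth. I have no reason to ask her for a buffer series.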